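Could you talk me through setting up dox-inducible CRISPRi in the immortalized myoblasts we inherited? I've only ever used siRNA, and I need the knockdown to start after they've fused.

I'd build a stable line with dox-inducible dCas9-KRAB and a constitutive guide, then add dox after fusion. Unlike siRNA, CRISPRi blocks transcription, so guides must target the promoter your myotubes use.

First find out how the cells were immortalized. Human hTERT/CDK4 lines often already resist puromycin and G418. In the unlikely case that yours were made with Tet-Off, its activator, tTA, could turn on dCas9-KRAB without dox and start the knockdown before fusion, so you'd want a cumate switch instead. Check mycoplasma and fusion too.

- Deliver inducible dCas9-KRAB (ideally ZIM3) and rtTA by lentivirus or piggyBac. Select and bank in tet-free serum, staying below 60 to 70% confluence to preserve fusion.
- Choose three guides with CRISPick, roughly 50 bases upstream to 300 downstream of the transcription start site. Transduce separately at an MOI around 0.3, alongside non-targeting and positive control guides.
- Differentiate near confluence in your line's usual medium, typically DMEM with 10 µg/mL insulin or 2% horse serum, which can also contain tetracyclines.
- Once fused, usually on days 3 to 5, try 0.1 to 1 µg/mL dox, refreshed every 48 hours.
- Measure RNA after three days and protein after five to seven. Compare uninduced cells with non-targeting controls to catch early leak.

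Pilot the timing first, since myotubes may detach before a stable protein disappears. A Matrigel overlay helps them last. If induction proves weak or slow, siRNA with RNAiMAX works well in fused myotubes.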